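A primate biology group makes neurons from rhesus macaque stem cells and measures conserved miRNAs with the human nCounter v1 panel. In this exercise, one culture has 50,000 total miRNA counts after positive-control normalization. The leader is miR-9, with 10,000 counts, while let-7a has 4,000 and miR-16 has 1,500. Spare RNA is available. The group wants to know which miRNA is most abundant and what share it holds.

**1. The usual check is qPCR of the highest counts. What is wrong with that?**

It cannot uncover a false negative. This kit can miss miR-124 even when it dominates induced neurons, so biological expectation must also guide the assays. The evidence is limited and from human cells. Running synthetic miR-124 would test the probe directly.

**2. Suppose miR-124 has essentially no counts, but its Cq is 18. The Cq values of let-7a and miR-16, both measured well on each platform, are 22 and 23. What is its estimated count?**

Use each as an anchor: anchor counts × 2^(anchor Cq − target Cq). They give 4,000 × 16 = 64,000 and 1,500 × 32 = 48,000. Report the mean, 56,000, as qPCR-derived, along with that spread.

**3. How does the answer change?**

The total becomes 106,000, so miR-124 holds about 53% and miR-9 drops from 20% to about 9%. Every other share needs recomputing too. Either anchor puts miR-124 first, but the percentages remain approximate without calibration against synthetic standards.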